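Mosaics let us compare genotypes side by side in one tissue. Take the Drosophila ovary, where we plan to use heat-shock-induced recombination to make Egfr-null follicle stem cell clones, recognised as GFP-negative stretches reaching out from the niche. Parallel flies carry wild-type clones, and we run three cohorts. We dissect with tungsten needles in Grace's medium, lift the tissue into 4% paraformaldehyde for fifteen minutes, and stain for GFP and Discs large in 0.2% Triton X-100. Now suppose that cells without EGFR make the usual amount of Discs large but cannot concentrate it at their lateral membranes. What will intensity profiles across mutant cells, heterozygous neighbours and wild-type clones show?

A line drawn along the epithelium normally crosses a sharp Discs large peak at each lateral membrane, with low signal between. If the same amount of protein is no longer concentrated there, the peaks must fall and the cytoplasmic signal must rise.

Had this experiment misled despite normal controls, the likeliest hidden step would be dissection. A needle can tear follicle cells, letting GFP and Discs large escape and creating a false clone beside perfectly normal neighbours. To explain the result, however, such wounds would have to repeatedly mimic continuous lineages extending from the niche while sparing identically handled control ovaries. An occasional false patch is plausible, but a consistent difference across three cohorts is not. Torn cells should also look depleted, whereas the proposed mutants retain their protein.

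Permeabilisation could also escape the controls if it washed out unanchored Discs large, making redistribution look like loss. Fifteen minutes in 4% paraformaldehyde before detergent should retain most cytoplasmic protein, so this effect is probably small.

The profiles should therefore be flattened across mutant cells, with weak or absent lateral peaks, modestly raised cytoplasmic signal and roughly unchanged intensity integrated over the whole cell volume. The area under a single line need not be conserved. Heterozygous neighbours and wild-type clones should both show sharp peaks and low troughs. A border between mutant and heterozygous cells will keep a partial peak from the normal cell, so borders between two mutant cells give the cleanest comparison.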